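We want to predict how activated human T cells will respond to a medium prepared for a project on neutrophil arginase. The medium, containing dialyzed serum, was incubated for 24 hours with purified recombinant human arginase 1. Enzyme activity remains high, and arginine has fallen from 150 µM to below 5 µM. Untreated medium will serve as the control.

Proliferation reflects what conditioning adds and what it removes. Intact neutrophils add a small stimulator within minutes but take about 48 to 72 hours to suppress through arginine removal, so their day-old supernatants can enhance division despite abundant arginase.

This medium received only purified enzyme, so the added stimulation is zero. Only removal remains, and the measurement shows that it is nearly complete. The ordinary prediction of suppression therefore follows. Activate for 48 hours, pulse with labeled thymidine for 16, and divide treated counts by the same donor's control counts, expecting a ratio well below one.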